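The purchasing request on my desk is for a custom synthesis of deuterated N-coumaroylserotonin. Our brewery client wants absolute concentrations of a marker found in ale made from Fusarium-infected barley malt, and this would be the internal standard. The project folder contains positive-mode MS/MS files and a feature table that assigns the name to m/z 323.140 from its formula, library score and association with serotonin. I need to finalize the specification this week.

I could be paying to label the wrong compound. In such beer, this feature can resemble coumaroylserotonin and track serotonin while carrying one oxygen on the opposite half. Before ordering, I will read the ale's acyl fragment and spike in unlabeled coumaroylserotonin. Coelution with m/z 147.044 would support the purchase. A separate peak giving 131.049 would mean cinnamoyl, leaving about 192.09 for an amine with the extra oxygen. In that case I will suspend the order, since that amine's structure is unconfirmed, and offer relative responses from 323.1 → 131.05.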